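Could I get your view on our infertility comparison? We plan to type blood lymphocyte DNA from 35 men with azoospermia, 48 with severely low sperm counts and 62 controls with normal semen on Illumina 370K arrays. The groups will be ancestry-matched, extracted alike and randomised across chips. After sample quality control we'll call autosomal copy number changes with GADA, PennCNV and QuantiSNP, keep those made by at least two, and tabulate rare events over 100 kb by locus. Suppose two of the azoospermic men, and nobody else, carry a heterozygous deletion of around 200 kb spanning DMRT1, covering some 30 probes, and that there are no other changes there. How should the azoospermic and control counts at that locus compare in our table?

The main thing I would weigh is whether intensity noise could invent or hide a call. Anticoagulant or extraction residues can impair amplification, whole-genome amplification can introduce GC-related waves, and uneven hybridisation, washing or staining can shift intensities. Your three callers share those data, so their agreement is not wholly independent. However, a false deletion would need about 30 neighbouring probes to fall together, with no heterozygous genotypes among them, in a sample that passed quality control. That is unlikely, and matched extraction and chip randomisation prevent these steps from favouring one group. A real deletion of this size should comfortably exceed the noise.

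Using blood could matter if the cells rearranged this region, but DMRT1 lies on 9p24.3, away from the immunoglobulin and T-cell receptor loci. It is also autosomal despite its role in sex development, so your filters retain it.

Your table should show deletions in 2 of 35 azoospermic men (5.7%) and 0 of 62 controls, with 0 of 48 in the low-count group and no duplications. That is a real excess in your sample, though two carriers cannot establish an association (Fisher's exact p is about 0.13). I would confirm both by qPCR or MLPA.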